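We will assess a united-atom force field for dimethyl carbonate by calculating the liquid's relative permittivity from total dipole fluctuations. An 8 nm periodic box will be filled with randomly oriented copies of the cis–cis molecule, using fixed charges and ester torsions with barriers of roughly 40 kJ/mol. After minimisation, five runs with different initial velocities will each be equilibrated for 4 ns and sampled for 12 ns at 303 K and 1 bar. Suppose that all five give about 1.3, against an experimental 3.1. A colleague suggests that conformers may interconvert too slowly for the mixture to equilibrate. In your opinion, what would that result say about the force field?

The starting structure does more than fill the box, because it also sets the conformer population. In cis–cis dimethyl carbonate the bond dipoles nearly cancel, whereas cis–trans has a dipole of roughly 3.5 D. At liquid density, each percent of cis–trans adds roughly 0.1 to the permittivity, so a small minority can supply most of the orientational response. Random orientations, minimisation and new velocities all leave that population at zero.

The torsions then preserve this bias. At 303 K, 40 kJ/mol is about 16 RT, giving a rough escape time of one to several microseconds per torsion. Equilibration is faster because it is governed mainly by the reverse step, but if cis–trans lies about 10 kJ/mol higher, relaxation still takes roughly tens to hundreds of nanoseconds. Some of the several thousand molecules will flip, yet 4 ns of equilibration and 12 ns of sampling will probably leave cis–trans underpopulated. All five runs share that deficit, so their agreement offers no reassurance.

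The fixed charges also have a side effect: they omit electronic polarisation. The fluctuation formula starts from 1, while the real liquid starts from its squared refractive index, about 1.9. A simple additive correction raises 1.3 to about 2.2. This explains roughly half the gap, and the remainder corresponds to about ten percentage points of cis–trans, ignoring dipole correlations.

The result therefore says little about the force field's equilibrium permittivity. The colleague is probably right, and 1.3 describes an almost purely cis–cis liquid. The next step is to plot the cis–trans fraction against time and compare runs started from an enriched mixture. The model's equilibrium fraction should be obtained in the liquid by torsional umbrella sampling or Hamiltonian replica exchange, and the permittivity recalculated at that composition. Only a shortfall remaining after this and the electronic correction would implicate the charges or conformer energies.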